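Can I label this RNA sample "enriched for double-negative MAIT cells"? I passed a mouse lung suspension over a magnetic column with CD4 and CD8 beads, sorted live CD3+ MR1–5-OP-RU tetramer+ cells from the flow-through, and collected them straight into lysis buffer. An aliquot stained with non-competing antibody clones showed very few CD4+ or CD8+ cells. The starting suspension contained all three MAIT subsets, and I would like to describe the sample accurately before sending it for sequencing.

Your cells went straight into lysis buffer, which fixed the sample's composition. Target expression can be a poor guide to lasting loss when a population expands afterwards. In Rag2−/−γC−/− mice given MAIT cells, for example, a brief early course of anti-CD4 and anti-CD8 clears conventional T cells, yet the graft ends up with roughly its usual CD4+, CD8+ and double-negative proportions. Your cells had no chance to regrow or change phenotype, and your staining rules out masking. Use the label, report the measured purity, and go ahead with sequencing.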